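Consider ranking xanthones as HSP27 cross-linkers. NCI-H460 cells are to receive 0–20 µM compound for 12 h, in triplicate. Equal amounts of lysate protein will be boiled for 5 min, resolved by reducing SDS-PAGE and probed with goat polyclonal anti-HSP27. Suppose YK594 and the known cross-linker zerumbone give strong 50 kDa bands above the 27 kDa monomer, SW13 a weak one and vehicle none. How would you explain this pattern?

Let's follow an HSP27 molecule through the experiment. In the cell it sits in oligomers built from dimers, with its single cysteine close to its partner's at the interface. Over 12 hours, a reactive compound can enter and covalently trap neighbouring subunits. Then come lysis, SDS, reductant and five minutes of boiling. Noncovalent contacts fall apart and ordinary disulfides are reduced, so untouched HSP27 runs at 27 kDa. A pair joined by a stable covalent link stays together and runs near 50 kDa, close enough to twice the monomer.

Could we instead be seeing an unrelated protein recognised by the polyclonal antibody? A constitutive cross-reacting protein would appear in the vehicle lane too, and that lane is clear. We would need one that rises from undetectable to abundant with both a xanthone and the structurally different zerumbone, and happens to match the dimer's size. That is much less likely than a known cross-linker producing its expected product.

Might the dimer form during handling, as an oxidised disulfide? Vehicle lysate goes through the same waits, and reducing sample buffer would undo that bond. Washing the cells also removes most free compound before lysis, so the band should largely reflect what happened in the cells.

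We can therefore read this as compound-induced, reduction-resistant covalent cross-linking of HSP27 into dimers. YK594 is an effective cross-linker, broadly like zerumbone, SW13 is weaker, and vehicle leaves only normal dimers that dissociate in the sample buffer. We would rank them by the dimer fraction of total HSP27 across the doses, using unsaturated exposures. That ranks their activity in cells, which combines uptake, stability and reactivity.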